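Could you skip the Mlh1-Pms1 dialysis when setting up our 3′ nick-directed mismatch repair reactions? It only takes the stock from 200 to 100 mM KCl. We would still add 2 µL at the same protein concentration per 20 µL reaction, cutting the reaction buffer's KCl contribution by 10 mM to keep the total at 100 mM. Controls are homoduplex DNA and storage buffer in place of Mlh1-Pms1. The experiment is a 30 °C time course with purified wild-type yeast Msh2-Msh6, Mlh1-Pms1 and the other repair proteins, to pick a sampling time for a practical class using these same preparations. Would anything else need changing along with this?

Two microliters of a 200 mM KCl stock contribute 20 mM to a 20 µL reaction, whereas the dialyzed stock would contribute 10 mM. Taking 10 mM out of the reaction buffer's contribution therefore restores the total exactly. That matters because mismatch recognition and Mlh1-Pms1 incision are sensitive to salt, but both will see the intended 100 mM.

Why dialyze a protein before such an assay at all? Usually it is to keep storage components from shifting the reaction conditions, or to remove something inhibitory left from purification. Here the step changes only KCl. With the same volume and protein concentration added, the enzyme dose and the contribution of other buffer components stay the same, so there is no second function to replace.

Could the brief exposure to higher salt matter? Mlh1-Pms1 is already stored at 200 mM, and its ordinary salt-dependent interactions should readjust quickly on dilution. The local excess around a 2 µL addition disappears with normal mixing. The other proteins may sit at slightly lower salt before that addition, but a difference of about 10 mM during assembly is unlikely to have a lasting effect. Skipping dialysis also spares the protein some handling, which could leave it a little more active.

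Would that distort the sampling time? The time course measures the rate of these very preparations, and the class will use them with the recipe being timed. Any modest difference in activity is thus built into the time you choose. There is also no mutant comparison in which unequal handling could masquerade as a biological effect.

The controls keep their meaning too. Homoduplex DNA still tests mismatch dependence at the same final salt. The storage buffer replacing Mlh1-Pms1 is simply that of the stock being used, now the 200 mM version, so those reactions also reach 100 mM with the adjusted mix.

Yes, we can skip the dialysis and reduce the reaction buffer's KCl contribution by 10 mM as you propose. Nothing else needs changing.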